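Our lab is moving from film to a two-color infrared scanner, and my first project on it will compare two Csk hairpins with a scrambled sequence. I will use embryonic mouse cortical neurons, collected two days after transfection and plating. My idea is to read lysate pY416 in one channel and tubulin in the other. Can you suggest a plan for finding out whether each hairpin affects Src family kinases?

The most useful change comes before the scanner. Losing Csk in these cells raises the proportion of pY416 recovered with surface proteins while leaving the total almost level. However precisely you read the lysates, a working hairpin could look ineffective.

For each hairpin and its paired control, treat intact cells with sulfo-NHS-biotin (0.5 mg/mL in PBS, 30 minutes, 4°C), then quench twice with 50 mM glycine in PBS. Extract in Tris-buffered saline containing 1% Triton X-100 and EDTA-free protease and phosphatase inhibitors. The buffer must be free of SDS so that the kinases remain bound to their biotinylated partners. Clear the extract, put aside an input aliquot, capture the rest on streptavidin-Sepharose and wash the beads.

Scan pY416 in bead and input lanes on the same membrane. With matched labeling, capture and loaded fractions, a larger bead-to-input ratio means more of the active kinase is associated with surface proteins. It cannot separate local activation from extra binding. Since parallel increases cancel on division, give three values for each hairpin: bead signal, input signal and their ratio.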